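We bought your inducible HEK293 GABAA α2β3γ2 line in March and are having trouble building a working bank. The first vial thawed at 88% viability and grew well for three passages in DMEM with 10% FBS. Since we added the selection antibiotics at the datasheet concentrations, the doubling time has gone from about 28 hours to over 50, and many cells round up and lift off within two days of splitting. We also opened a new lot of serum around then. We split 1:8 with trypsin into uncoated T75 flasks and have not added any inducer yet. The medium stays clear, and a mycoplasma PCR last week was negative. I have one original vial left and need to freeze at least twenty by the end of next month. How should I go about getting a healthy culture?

The likeliest cause is selection stress, with the new serum a close second. Keep your last vial frozen while you rescue the current culture.

1. Remove the antibiotics now and return to the old serum lot if possible. A passage or two without selection is unlikely to lose the line.
2. At the next split, compare old and new serum, each with and without antibiotics, in a six-well plate. Counts after three or four days should identify the culprit. Recheck your antibiotic dilutions too.
3. Split 1:3 or 1:4 at 70 to 80% confluence, using brief trypsinisation and poly-D-lysine coated flasks.
4. If selection is responsible, reintroduce it at half strength, a day after plating, and increase it as growth allows.
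5. If serum is responsible, change lots. For a tetracycline-inducible system, use certified tetracycline-free FBS, since traces can switch on receptor expression.

Once doubling is near 28 hours again, freeze three backup vials, then expand into four or five T175 flasks. That should comfortably give twenty vials of 2 million cells in 10% DMSO. Test-thaw one to confirm viability and induced GABA responses, including diazepam potentiation.

If there is no recovery within two weeks, send us the lot numbers and plate results, then thaw the last vial into proven serum without antibiotics and freeze backups before starting selection.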